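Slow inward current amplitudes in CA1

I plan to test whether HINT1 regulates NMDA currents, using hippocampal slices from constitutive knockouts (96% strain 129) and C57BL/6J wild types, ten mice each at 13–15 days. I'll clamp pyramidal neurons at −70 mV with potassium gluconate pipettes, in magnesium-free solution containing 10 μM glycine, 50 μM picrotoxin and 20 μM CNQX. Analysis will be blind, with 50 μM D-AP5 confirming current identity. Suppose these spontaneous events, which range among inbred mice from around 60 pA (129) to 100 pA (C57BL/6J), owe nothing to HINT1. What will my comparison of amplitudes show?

I'll imagine that the recordings are clean, the analysis is blind, D-AP5 abolishes the events, and I still conclude wrongly that HINT1 controls their size. Where could that have happened? D-AP5 tells me the currents pass through NMDA receptors, and blinding protects the measurement. Neither tells me why two groups of mice differ, so I end up back at the choice of animals.

The knockouts are 96% strain 129, while the controls are C57BL/6J. Genotype is therefore almost completely confounded with genetic background. For this to matter, the strain effect would need to be comparable to a plausible HINT1 effect, and the figures given show that it is: about 60 pA against 100 pA. I can't expect the remaining 4% of the knockout genome to close that gap, short of it happening to carry the decisive loci. Ten mice per group will only make the strain difference more convincing.

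I also consider whether event detection could hide the gap. Missing the smallest currents would raise the mean more in the group with smaller events, compressing the difference a little. But slow events of 60 pA should generally stand well clear of ordinary whole-cell noise, so I doubt this would remove it.

Even with no contribution from HINT1, then, I expect the knockouts to average near 60 pA and the wild types near 100 pA. That is an apparent reduction of roughly 40%, quite possibly statistically significant, which would look like evidence that HINT1 enhances NMDA currents. The fix is to compare knockout and wild-type littermates from heterozygous crosses, where the amplitudes should match under this supposition. Wild types of the corresponding 129 substrain would be a reasonable second choice, or the allele could be thoroughly backcrossed onto C57BL/6J. The comparison as planned cannot attribute a difference to HINT1.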